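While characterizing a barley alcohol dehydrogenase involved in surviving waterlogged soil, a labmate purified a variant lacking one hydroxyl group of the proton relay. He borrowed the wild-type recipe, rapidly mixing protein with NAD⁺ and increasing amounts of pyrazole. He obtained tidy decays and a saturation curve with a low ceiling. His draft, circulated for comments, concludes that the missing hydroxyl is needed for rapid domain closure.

The draft establishes that something is slow without establishing what. Pyrazole captures the closed protein through proton loss and adduct formation within the bound complex. Adding more cannot speed those events, and removing a relay hydroxyl could easily retard them. The decays would look just as tidy.

He should test two traps that work differently: trifluoroethanol, which only deprotonates, and caprate, which is charged already. For each, he should vary both trap and NAD⁺, monitor tryptophan quenching (295 nm excitation, 320–340 nm emission), and run wild type alongside. He can then compare the limiting rate, k_lim, and its ratio to the half-saturating NAD⁺ concentration, k_lim/K_A.

Assuming these ligands bind after closure, a true closing defect will show with all of them, and agreement would vindicate his recipe. If another trap gives a much faster rate, closure cannot have set the pyrazole ceiling. He should then derive closing and reopening constants by numerically fitting the full mechanism to all curves from the quickest trap. These remain model-dependent, as that trap may also contribute some delay.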